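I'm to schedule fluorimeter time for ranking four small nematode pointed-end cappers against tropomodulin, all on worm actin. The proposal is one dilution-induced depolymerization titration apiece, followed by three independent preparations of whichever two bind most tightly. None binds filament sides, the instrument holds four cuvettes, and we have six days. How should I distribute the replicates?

Before counting runs, I should look at the selection step. It takes a dose that opposes one half of a reversible exchange and treats it as tightness of binding. But an inhibitor can have different potencies against the two halves, and repeating one measurement only makes that half more precise.

Here the shortlist would reflect how well each protein retains subunits. One that excels at refusing new subunits could be dropped on the first day. There is a family of small cappers that needs around 100 to 250 times less protein to inhibit elongation than to slow depolymerization, so that an apparent loser to tropomodulin can equal or surpass it. With the cause unknown, I can only suspect this of the worm proteins. Measuring growth will settle it.

So nothing gets cut on a depolymerization midpoint. Days one and two go to elongation for all four and the reference, from low nanomolar upward until each midpoint is bracketed. I'll start with seeds of 0.8 µM F-actin and 8 nM capping protein, plus 2 µM monomer, checking that worm actin gives a usable slope. Day three goes to depolymerization. Then I'll choose two by apparent affinity in elongation, and give each remaining day to one independent preparation of both, run in both assays and averaged separately.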